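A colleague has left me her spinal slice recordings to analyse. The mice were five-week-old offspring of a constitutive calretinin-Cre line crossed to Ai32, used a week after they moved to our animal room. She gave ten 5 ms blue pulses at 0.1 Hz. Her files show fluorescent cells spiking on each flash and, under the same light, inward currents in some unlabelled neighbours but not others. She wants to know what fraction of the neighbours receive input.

Is there any reason not to count responders? A count misleads when the light fails to fire the presynaptic cells. That is a real risk soon after tamoxifen induction of Ai32, when photocurrents can take about three weeks to become useful. But this driver is constitutive, so opsin has been accumulating since development. The week in our animal room has nothing to do with recombination, and there is no waiting period to apply.

Constitutive expression would not by itself guarantee reliable firing, but her files already show a spike on each flash at the rate and illumination used for mapping.

I will therefore analyse these in the usual way. I will align the ten sweeps to light onset, measure amplitude, latency and jitter, and divide the number of responding neighbours by the number tested. Silent cells go down as having no detectable input in the slice. Short, invariant latencies make a connection a candidate for being direct, which she could confirm with tetrodotoxin plus 4-aminopyridine.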